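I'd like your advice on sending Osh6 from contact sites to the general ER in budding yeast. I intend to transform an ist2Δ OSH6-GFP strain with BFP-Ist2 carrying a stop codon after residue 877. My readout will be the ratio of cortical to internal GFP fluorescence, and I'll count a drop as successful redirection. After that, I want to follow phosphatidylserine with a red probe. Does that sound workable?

Your ratio would also fall if Osh6 were released into the cytosol or collected in internal clumps. That matters because BFP-Ist2 cut at this position mislocalizes and looks aggregated instead of spreading cleanly through the ER. Experience differs from lab to lab, so examine your own cells first.

1. Before introducing the lipid probe, use the red channel for an ER marker. Image BFP in several transformants beside full-length Ist2.

2. Include the truncation with a CAAX prenylation motif as a control. This anchor restores normal localization, but it holds the tail at the plasma membrane and cannot provide your redirection.

3. If the plain truncation outlines the ER evenly, including the nuclear ring, confirm that it is intact and that Osh6 follows it. Use Δ736–743 as the nonbinding control.

4. If it is clumped, faint or elsewhere, try a different tag or cut point, or graft residues 704–761 onto another ER protein at several positions. These designs are untried and need the same imaging.

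Begin the phosphatidylserine measurements with whichever intact construct brings Osh6 to the general ER.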